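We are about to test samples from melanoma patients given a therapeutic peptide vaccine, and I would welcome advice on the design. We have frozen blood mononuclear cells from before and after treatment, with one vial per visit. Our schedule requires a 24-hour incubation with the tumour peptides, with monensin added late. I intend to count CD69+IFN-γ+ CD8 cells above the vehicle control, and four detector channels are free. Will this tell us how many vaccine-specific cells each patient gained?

Spend three of those channels on TCRγδ, Vα7.2 and CD161. With such a long incubation, a real response can be amplified as its IFN-γ activates γδ, NK and mucosal-associated invariant T (MAIT) cells. These bystanders can dominate the positive events, and they express CD69. They would appear specifically in peptide wells after successful vaccination, so neither vehicle nor baseline subtraction would remove them.

Begin with viable CD3+ singlets to leave NK cells behind. Gate out γδ cells, then the Vα7.2+CD161-high MAIT population. Use both markers together, as each also occurs on conventional cells. Only then select CD8 cells and score IFN-γ, using this cleaned population as the denominator. Subtract the vehicle well under the same gates, and compare visits.

How large the effect is with tumour peptides is uncertain, since the evidence concerns SARS-CoV-2 spike. Backgate all IFN-γ+ events by lineage to see it in your own samples. Also watch for a MAIT population that shrinks on stimulation, which could mean that downregulated markers are letting cells into your count.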